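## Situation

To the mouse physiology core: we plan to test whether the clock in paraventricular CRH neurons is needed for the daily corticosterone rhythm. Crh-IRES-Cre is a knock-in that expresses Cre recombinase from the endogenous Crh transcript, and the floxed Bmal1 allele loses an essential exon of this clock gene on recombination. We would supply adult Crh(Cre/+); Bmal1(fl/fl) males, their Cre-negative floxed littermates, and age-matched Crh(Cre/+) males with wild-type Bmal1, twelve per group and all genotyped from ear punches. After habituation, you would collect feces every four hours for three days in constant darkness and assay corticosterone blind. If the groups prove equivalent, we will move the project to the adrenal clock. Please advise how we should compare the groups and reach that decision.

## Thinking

The decision rests on a null result, so the issue is what could preserve a rhythm even if this clock matters. Sampling is an unlikely culprit. Gut transit delays fecal metabolites by several hours and smooths the peak, but eighteen time points should resolve a large amplitude loss. Free-running periods differing by half an hour would separate animals by only about ninety minutes over three days, which individual fits accommodate. Darkness removes direct driving by light, and the Cre-only group covers effects of the knock-in. Deletion in other CRH cells would chiefly complicate a positive result.

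Incomplete deletion survives scrutiny. Ear punches establish inheritance, but say nothing about recombination in the hypothalamus. Both alleles must be lost in each neuron, so if each recombines independently with 80% probability, 36% of neurons retain a functional copy. That figure is illustrative, but the remainder could matter disproportionately. As a matter of known physiology, corticosterone output saturates well below maximal ACTH, and the daily peak uses only part of the axis's capacity. Reduced output also relaxes glucocorticoid feedback. A minority of rhythmic neurons might therefore sustain a normal profile, and none of the three groups would expose this.

The same mice can settle the matter. After the last collection, brains should be taken at one circadian time, when BMAL1 is readily detected in controls, and scored blind for nuclear BMAL1 in paraventricular cells identified by Crh RNA. Neighboring Crh-negative cells provide an internal staining reference. A Cre reporter would be no substitute, because it can recombine more readily than the target.

For the comparison, fit amplitude, mean and phase for each mouse, and test the mutants against each control using the animal as the unit. Equivalence should mean confidence intervals within margins fixed beforehand, such as 25% for amplitude, which twelve per group may only narrowly achieve.

Move to the adrenal clock only if the rhythms are equivalent and BMAL1 is absent from nearly all these neurons, roughly 90% or more. Substantial escape is a real, unmeasured risk and would leave the hypothesis untested.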